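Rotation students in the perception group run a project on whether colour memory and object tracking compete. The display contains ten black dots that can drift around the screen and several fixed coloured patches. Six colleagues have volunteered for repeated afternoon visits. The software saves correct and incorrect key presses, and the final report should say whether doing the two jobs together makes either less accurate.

1. Launch both jobs together, probe them together, and ask one question last. If tracking merely fills a memory delay, observers may protect it at the colours' expense, concealing its cost despite careful calibration.
2. Set speed and patch count beforehand to give each person 70% correct, using about 100 trials per task. Easy tasks leave spare capacity.
3. Display the colours and five target rings for 1.2 seconds so both can be encoded. Then blank the patches to white, drop the rings and run several seconds of motion.
4. Simultaneously ring one dot and recolour the patches. Independently make the dot a target, and one colour new, on half the trials.
5. Then choose the question randomly. Taking just one answer prevents interference between responses.
6. Gather about 250 answers per task, both combined and alone, on matching displays. Compute each cost as ln[s/(1−s)] − ln[d/(1−d)], where s and d are single and dual accuracy.
7. Inspect every observer, since the evidence is thin and averages hide differences. Costs in both directions show competition, possibly during encoding. A lone cost calls for checking timing and priority.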